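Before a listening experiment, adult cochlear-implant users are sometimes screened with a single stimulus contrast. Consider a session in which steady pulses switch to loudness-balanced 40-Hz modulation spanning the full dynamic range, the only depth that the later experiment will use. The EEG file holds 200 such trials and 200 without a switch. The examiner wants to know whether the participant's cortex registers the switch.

The ordinary cortical change response answers this question. It becomes misleading when implant users are tested for their shallowest encoded depth, because it usually drops out below full modulation even though encoding continues. That task calls for the 40-Hz steady-state response, with a phase-delay check against artifact. This screen uses only full depth, where most users show a change response, and no threshold is being fitted.

Proceed in the usual way. Remove the pulse artifacts, filter at about 1–30 Hz, reject noisy trials and average around the switch. Look for N1 near 100 ms and P2 near 200 ms, using Cz against the mastoid opposite the implant. Measure the N1–P2 amplitude in windows chosen beforehand, and compare it with the no-switch value by shuffling trial labels. Confirm that the waveform repeats in random halves of the data.

A significant, repeatable response shows that the cortex registered a change, which is all that was asked. It may reflect only the first dip in current, so it should not be described as envelope tracking. Treat an absent response as inconclusive.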